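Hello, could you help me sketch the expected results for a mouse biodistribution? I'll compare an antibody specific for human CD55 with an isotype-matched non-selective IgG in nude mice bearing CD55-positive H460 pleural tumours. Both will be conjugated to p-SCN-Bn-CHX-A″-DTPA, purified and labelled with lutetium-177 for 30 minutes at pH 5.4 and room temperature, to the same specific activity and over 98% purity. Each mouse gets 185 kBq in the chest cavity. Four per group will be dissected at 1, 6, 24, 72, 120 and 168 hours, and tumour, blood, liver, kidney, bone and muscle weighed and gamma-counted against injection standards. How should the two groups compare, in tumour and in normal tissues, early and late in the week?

Let's follow an antibody from the syringe. It lands in pleural fluid, bathing the tumour surface, and within minutes to hours it either binds CD55 or starts draining through lymphatics into blood. The specific antibody sticks, and any that is internalised and degraded leaves its lutetium inside the cell. The control wanders in and out. In the circulation, neither has a normal-tissue target, because mouse CD55 isn't recognised.

Is our molecule still carrying its label days later? Free lutetium would go to bone, but CHX-A″-DTPA labels well under these mild conditions and holds the metal well in serum. We might lose roughly a few percent over the week, similarly in both groups, whereas erasing the tumour contrast would take substantial loss. At 185 kBq, marrow injury is also unlikely to alter distribution. Meanwhile, the tumour keeps growing, which dilutes late uptake per gram in both groups.

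So at 1 hour we expect appreciable tumour counts in both groups from direct contact, with the specific antibody probably already ahead. By 6 to 24 hours it should be near its peak and clearly higher, plausibly severalfold. From 72 to 168 hours its uptake should decline but remain above the control, with tumour-to-blood ratios generally improving. Normal tissues should look broadly alike between groups: blood rises over the first day and then falls slowly, liver and kidney show moderate activity, and muscle and bone stay low. Tumour capture may leave blood somewhat lower in the specific group. Counting the standards alongside the tissues corrects for the roughly one half-life of decay.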